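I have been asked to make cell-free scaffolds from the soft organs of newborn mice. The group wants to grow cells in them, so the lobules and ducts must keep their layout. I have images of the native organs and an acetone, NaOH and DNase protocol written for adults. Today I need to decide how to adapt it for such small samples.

My instinct is to use less alkali for less time, but newborn pancreas collapses even after about 20 minutes in 10 mM NaOH. Its matrix probably cannot stand unsupported, so I must strengthen it while the cells still hold its shape.

Aldehydes would fix the cell contents too. I will use EDC, which links carboxyl groups to amines and is thought to stay outside intact cells. That means it has to precede anything that breaks membranes.

Straight after dissection, I will give the organs 5 minutes at room temperature in fresh 5 mM EDC in 0.1 M MES, pH 4.7. Then come 2 hours of acetone, 10 mM NaOH until transparent, and 2 hours of DNase I at 37°C, with agitation and water rinses after each. Three days in PBS with antibiotics will finish the washing.

Support for this comes from qualitative imaging of mouse pancreas, so I need native and no-EDC controls for each organ. I will look for open lobules, unbroken laminin and collagen IV, and loss of nuclei, cytoplasm and E-cadherin.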